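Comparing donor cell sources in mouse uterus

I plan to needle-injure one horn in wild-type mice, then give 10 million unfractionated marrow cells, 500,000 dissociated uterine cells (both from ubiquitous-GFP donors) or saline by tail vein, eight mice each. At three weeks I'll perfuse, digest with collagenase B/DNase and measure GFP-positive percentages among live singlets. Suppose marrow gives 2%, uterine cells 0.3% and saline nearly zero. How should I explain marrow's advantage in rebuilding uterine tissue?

I first need to ask what the cytometer is counting. GFP tells me that a cell came from the donor, but nothing about what it has become. Unfractionated marrow is overwhelmingly blood-lineage cells, and the uterus normally recruits many macrophages and lymphocytes, with more after injury. Perfusion clears the vessels but leaves these tissue leukocytes, and the digest releases them readily.

If marrow built no uterine tissue at all, what would I see? Leukocytes can make up roughly a tenth or more of a uterine digest. Without conditioning, donor chimerism will be low, but surviving donor leukocytes and their descendants could still supply much or all of a 2% signal. The uterine inoculum contains far fewer blood-forming cells, and saline only measures background fluorescence, so I would get the same ranking.

Then there is dose. Marrow gives about seven times the signal from twenty times as many cells. Per cell injected, the uterine preparation yields about three times more, although engraftment needn't scale linearly and those cells may include leukocytes too.

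So I wouldn't claim any advantage in rebuilding tissue. The result shows more donor-derived cells after a much larger marrow dose, and most are probably immune cells. I would add CD45, with F4/80, EpCAM and CD31, and compare GFP-positive, CD45-negative cells at matched doses and between injured and uninjured horns. Sections would then need to show those cells integrated into stroma or epithelium, with the appropriate markers, before I called it rebuilding.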